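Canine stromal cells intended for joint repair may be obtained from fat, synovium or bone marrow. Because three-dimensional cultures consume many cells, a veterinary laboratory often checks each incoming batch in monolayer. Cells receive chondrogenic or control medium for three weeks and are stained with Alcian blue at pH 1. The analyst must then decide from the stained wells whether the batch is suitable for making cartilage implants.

Acceptance should depend first on the position of the stain. Induction can turn the cells themselves deep blue even in a batch that will deposit little cartilage. A minimum absorbance or stained area would admit such a batch, even after correction for cell number and controls.

The analyst therefore examines coded, unextracted wells at 10× and 20×, using phase contrast to outline cells and brightfield to locate colour. Fields are classed as unstained, intracellular, extracellular or mixed. Only the last two, in which blue reaches between and beyond cells, count as positive. Aggregates without visible matrix at their margins are unresolved, since stacked cells also appear dark.

A batch passes when its proportion of positive fields reproducibly exceeds that of its controls. Intracellular colour alone never qualifies.

This criterion rests on limited, qualitative evidence from horse cells. Its value for dogs should be checked by growing accepted and rejected batches in 3D for 28 days, then assessing safranin O, type II collagen protein, type I collagen and mineralisation.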